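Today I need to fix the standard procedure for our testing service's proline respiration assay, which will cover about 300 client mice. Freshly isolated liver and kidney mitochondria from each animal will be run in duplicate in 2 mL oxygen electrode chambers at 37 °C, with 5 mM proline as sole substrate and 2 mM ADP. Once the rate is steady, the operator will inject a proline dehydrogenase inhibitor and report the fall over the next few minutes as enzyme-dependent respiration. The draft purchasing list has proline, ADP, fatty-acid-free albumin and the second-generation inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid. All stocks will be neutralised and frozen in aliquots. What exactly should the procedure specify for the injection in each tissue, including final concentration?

The reported fall will equal enzyme-dependent respiration only if inhibition is fast and nearly complete. A small fall could mean little proline dehydrogenase, but it could equally mean damaged mitochondria, oxidation of other substrates or an inadequate block.

Fresh preparations, albumin and a steady ADP-supported rate make damage an unlikely systematic explanation, and 2 mM ADP should outlast a short run. Glutamate made from proline can sustain some respiration, perhaps differently in liver and kidney, but its supply depends on the enzyme, so it should mainly delay the new plateau. Oxygen exhaustion would mimic inhibition, but would be obvious on the trace.

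Incomplete inhibition is harder to dismiss. The listed compound must reach the matrix and compete with 5 mM proline within minutes, and being called second-generation establishes neither ability. It is also a lactone, which can open to 2-hydroxyglutarate during neutralisation with strong base or storage in solution. I cannot say how much would be lost, but a weak or drifting block would be reported as low enzyme activity across 300 animals.

The parent inhibitor, S-tetrahydro-2-furoic acid, has a stable ether ring and avoids that liability. It too is competitive, with an inhibition constant of roughly a millimolar or below, so about 10 mM is appropriate against this much proline. Both tissues use the same enzyme at the same substrate concentration, giving no reason for different doses, and a 1% injection adds little dilution or salt.

Replace the 5-oxo compound with S-(−)-tetrahydro-2-furoic acid (L-THFA). For both tissues, inject 20 µL of neutralised 1 M stock into 2 mL, giving 10 mM final, and subtract the rate three to four minutes later from the preceding steady rate. I am fairly confident this will block most proline oxidation. Underinhibition by the 5-oxo compound is a risk rather than a demonstrated failure.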